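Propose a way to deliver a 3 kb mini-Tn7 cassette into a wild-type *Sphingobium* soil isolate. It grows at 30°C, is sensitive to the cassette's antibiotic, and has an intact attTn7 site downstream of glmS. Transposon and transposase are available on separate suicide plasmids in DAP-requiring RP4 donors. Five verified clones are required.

Model answer: A missing target site, the commonest fear with a new isolate, is excluded here. What remains uncertain is whether two short-lived components will cooperate often enough in an unfamiliar host. Procedures with that requirement can fail in some species although all the necessary genes are provided. Mixing only the donors and this isolate might thus make it seem intractable.

This is a suspicion drawn from other Alphaproteobacteria. Triparental mating is erratic in *Novosphingobium*, and can give nothing in wild-type *Rhodobacter sphaeroides*. A seemingly unnecessary conjugal helper improves recovery in both, and why it does so is unknown.

Include a DAP-requiring pEVS104 helper immediately. Using washed cultures at OD600 3, mix recipient, transposase donor, transposon donor and helper at 5:1:2:2. Mate on DAP agar at 30°C, select without DAP, and verify junctions by PCR. A parallel mating without helper should reveal whether it benefits this isolate.

If clones are too few, try expressing tnsABCD beforehand from pBBR1, then curing it. This substantially improves recovery in *R. sphaeroides*, but needs testing in *Sphingobium*.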